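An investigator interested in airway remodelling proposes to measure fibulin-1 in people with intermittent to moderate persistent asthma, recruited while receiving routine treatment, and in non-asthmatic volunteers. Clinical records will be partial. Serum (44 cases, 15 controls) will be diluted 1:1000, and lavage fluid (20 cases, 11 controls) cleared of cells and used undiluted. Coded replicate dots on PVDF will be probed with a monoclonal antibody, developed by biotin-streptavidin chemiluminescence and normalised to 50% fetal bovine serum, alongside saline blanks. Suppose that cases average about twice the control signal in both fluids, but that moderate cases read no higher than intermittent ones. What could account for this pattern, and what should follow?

My first thought is that treatment travels with diagnosis here, so inhaled corticosteroids might alter fibulin-1. To create the whole difference, they would have to double a fairly abundant circulating protein despite modest systemic exposure. They would also have to do so in intermittent cases, who generally take little or none. Since those cases read as high as the moderate ones, I find that unlikely. A smaller effect is more credible: heavier treatment could lower fibulin-1 in moderate disease and flatten a gradient. Partial records will not settle that, but it would leave the case-control difference standing.

Next I wonder whether the dots have hit a ceiling, through membrane capacity or chemiluminescent saturation. Serum at 1:1000 contains only roughly 70 ng of protein per microlitre, so small dots should not overload PVDF, and the same ceiling in two such different fluids would be a coincidence. A dilution series of high samples would check it. Compression would also tend to understate the elevation. The bovine serum is a common reference, so it cannot create a group difference, although it gives only relative units.

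Finally, asthmatic airways leak plasma, which could contribute much of the lavage increase. That matters for claiming local production, but it cannot explain the doubling in serum.

I would therefore read this as a real association of fibulin-1 with asthma, with no demonstrated relation to severity. That is plausible because severity categories reflect symptoms, lung function and treatment needs more than matrix turnover, and these subgroups could miss a modest trend. I would confirm the size with a calibrated ELISA and the identity by western blot, and compare lavage values with albumin and urea. I would then sample steroid-naive patients before and after treatment, with lung function and biopsy measurements, before calling fibulin-1 a marker of remodelling.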